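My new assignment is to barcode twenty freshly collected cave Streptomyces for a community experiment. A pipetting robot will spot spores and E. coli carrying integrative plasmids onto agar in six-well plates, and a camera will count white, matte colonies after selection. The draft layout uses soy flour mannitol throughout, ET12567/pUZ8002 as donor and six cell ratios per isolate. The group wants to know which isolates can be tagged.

An empty well reflects the isolate and its mating agar together. A strain that yields nothing on soy flour mannitol may conjugate readily on casein starch, so six ratios on one medium could give me six zeros and a false verdict.

I'll spend the wells on media first. Every isolate gets both agars, each containing 10 mM MgCl₂, from run one. Within each agar I'll use ET12567/pUZ8002, S17-1 and a plasmid-free donor control, which fills the six wells. S17-1 earns its place because, where methylated DNA is tolerated, it can improve recovery tenfold or better. Ratios can wait.

The camera rule also worries me. Magnesium can reversibly turn exconjugants creamy, reflective and nonsporulating, exactly what the software would reject. I'll image through day ten at least, inspect the wells myself and streak odd colonies onto selective medium with no extra magnesium or calcium. Junction PCR will settle what they are.

Support for these preferences is too limited to assume that all twenty will agree. I'll choose conditions separately for each.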